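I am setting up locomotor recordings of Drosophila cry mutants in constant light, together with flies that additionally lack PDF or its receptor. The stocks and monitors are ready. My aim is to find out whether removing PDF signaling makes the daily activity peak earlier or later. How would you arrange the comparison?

Run every genotype at several light intensities, such as 30, 300 and 1,000 lux at the tubes. Brightness shifts the double mutants by hours while barely affecting cry controls, so a delay seen at one setting can disappear or become an advance at another. Take each fly's fitted cosine peak on day two, before rhythms weaken. At each intensity, subtract the control circular mean from the mutant's and wrap the result to within twelve hours of zero. Name a general direction only if the signs agree throughout.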